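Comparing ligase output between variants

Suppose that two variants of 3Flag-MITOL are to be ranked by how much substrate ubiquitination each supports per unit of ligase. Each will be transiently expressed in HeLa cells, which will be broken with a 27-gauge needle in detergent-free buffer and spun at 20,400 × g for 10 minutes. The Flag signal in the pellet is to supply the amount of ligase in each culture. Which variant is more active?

The ranking depends on the denominator, and the pellet understates it. Despite four transmembrane segments, a substantial share of MITOL stays in the supernatant of this preparation, even with the p97 inhibitor NMS-873 in the buffer. Blot equal cell equivalents of pellet and supernatant together for each variant. Do not dismiss the supernatant band as ligase that was cytosolic in life, since imaging places MITOL on mitochondria, and a cytosolic pool would need support from intact cells. Rank the variants by ubiquitination signal divided by the sum of pellet and supernatant MITOL.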